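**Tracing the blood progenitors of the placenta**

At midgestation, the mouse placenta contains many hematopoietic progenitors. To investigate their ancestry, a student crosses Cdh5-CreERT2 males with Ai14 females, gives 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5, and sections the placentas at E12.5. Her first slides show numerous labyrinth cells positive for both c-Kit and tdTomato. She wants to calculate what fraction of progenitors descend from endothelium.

Progenitors must be identified without reference to the reporter. Sinusoidal trophoblast giant cells express c-Kit strongly and are labeled by this pulse, so they contaminate a double-positive count. Syncytiotrophoblast layer I is labeled as well, placing tdTomato around maternal blood as well as in fetal endothelium. Paternal transmission offers no protection, since trophoblast derives from the conceptus.

First, map the circulations by confocal microscopy. MCT1 marks the labeled layer I on the maternal side, while MCT4 marks the unlabeled layer II nearer the fetal vessels. Next, stain adjacent sections for c-Kit, RUNX, and CD34. Accept only c-Kit-positive cells that have nuclear RUNX and lie inside a fetal vessel. Then calculate:

Labeled fraction = tdTomato-positive accepted cells ÷ all accepted cells.

Expect around seven in ten, although this guide rests on sparse evidence and should be checked across your own litters. Labeling does not establish a placental origin, because the pulse also marks aortic endothelium, whose progeny can arrive through the blood.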